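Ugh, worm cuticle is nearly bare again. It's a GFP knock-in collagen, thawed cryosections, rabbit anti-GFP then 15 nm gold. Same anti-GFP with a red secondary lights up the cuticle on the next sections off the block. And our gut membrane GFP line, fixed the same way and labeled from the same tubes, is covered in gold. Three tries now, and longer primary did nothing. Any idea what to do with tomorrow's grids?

Try a bridging antibody and smaller gold. Your controls suggest the primary binds, but the 15 nm conjugate can't reach it within the dense, cross-linked cuticle. Plain IgG may get in and give the gold more accessible binding sites. That isn't guaranteed in cuticle, so run these beside your usual protocol:

1. After the primary, apply unconjugated goat anti-rabbit for two to three hours at your red secondary's concentration, wash, then use anti-goat gold. Block with IgG-free BSA, never goat serum. Your red secondary can also bridge, provided you have gold that binds its host species.
2. Use 5 or 6 nm gold with everything else unchanged, and inspect at higher magnification.
3. Try Nanogold Fab' or ultrasmall gold with silver enhancement, which gives the best access. Wash thoroughly in water before enhancing.

Include the gut line, untagged worms and a bridged no-primary grid as controls. If these all fail, loosen the cuticle with about 10 mM DTT for 10 to 15 minutes, washing well before the primary. Expect some loss of structure.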